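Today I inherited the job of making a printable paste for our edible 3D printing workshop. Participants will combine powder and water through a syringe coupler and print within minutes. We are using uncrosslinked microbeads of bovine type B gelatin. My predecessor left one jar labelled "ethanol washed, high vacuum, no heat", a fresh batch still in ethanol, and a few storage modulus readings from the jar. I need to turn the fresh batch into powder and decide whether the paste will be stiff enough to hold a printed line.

My first impulse is to copy the label, but the workshop allows almost no time for hydration. The paste forms when shear presses wet bead surfaces together, and high vacuum can slow wetting even in the absence of heat. The old readings may therefore understate what this material can do. I only know of that effect in one porcine type A gelatin, so I must check it in ours.

Drying is my main decision. I will spread the fresh beads in a thin layer with ventilation and give them 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. When repeated weighings agree, I will close the container without pumping it down.

Weight says nothing about wetting, so I will also place a 20 µL drop of water on each powder. I am looking for it to disappear in around a second.

For stiffness, I will put 400 mg of powder in one syringe and 1.6 mL of water in the other, then make 100 round trips at one per second and 25 °C. I will measure the storage modulus right away, using parallel plates at 25 °C, 1 Hz and 0.5% strain.

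For the old jar, and for the new powder if it wets slowly or gels weakly, I will run three samples that way and three with a 60-minute rest in water before mixing. I need equal cycle counts, similar bead sizes and no trapped air, because coarser beads soften the paste and air can stiffen it by about an order of magnitude. If resting restores stiffness, hydration is the bottleneck and that batch keeps its rest.

Only then will I judge the paste by printing lines. Participants will get the air-dried powder if it passes, and anything from the old jar will go into water an hour before they mix it. I cannot assume that freeze-drying or a humid classroom is harmless, so either would call for the drop and rest checks again.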